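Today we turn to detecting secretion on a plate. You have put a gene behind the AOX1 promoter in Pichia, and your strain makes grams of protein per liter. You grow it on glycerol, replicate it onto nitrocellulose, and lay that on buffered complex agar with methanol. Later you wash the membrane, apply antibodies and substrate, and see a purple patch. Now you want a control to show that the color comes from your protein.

Most of you would leave out the methanol, because you learned that AOX1 is tightly regulated. Be prepared for that patch to be just as dark as one on 1%. Why? We think the promoter loosens slightly when cells come off glycerol. The membrane then behaves like a bucket left under a tap overnight. Whether the tap drips or runs, you find the bucket full, and a saturated stain likewise hides the rate.

So leave out the gene. Put an empty-vector strain on every membrane, wash the cells off thoroughly, and develop the membranes equally. If that strain stains, investigate host phosphatase or your antibody.

If you also want to watch induction, take a weak secretor and look between about 0.05 and 0.2% methanol. For your strong strain, blot dilutions of supernatants from equally dense cultures.

I should say that the evidence here is slim and concerns only this sort of plate. Try it yourselves, with the methanol-free plate in a different incubator so that vapor cannot reach it.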